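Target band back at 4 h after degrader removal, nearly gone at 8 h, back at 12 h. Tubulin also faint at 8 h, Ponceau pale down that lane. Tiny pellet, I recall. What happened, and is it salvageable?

The 8 h lane is almost certainly underloaded, most likely because you lost cells at harvest. The tiny pellet, pale Ponceau and faint tubulin all agree, so there is no reason to suspect a second round of degradation. A local transfer problem is possible but less likely, as it usually leaves a patch rather than one evenly pale lane.

It is salvageable if you have lysate left. Measure the protein, using an assay compatible with your buffer, and rerun the whole series at equal loading. If the 8 h sample is dilute, load less of the others to match and expose for longer. If it is already in sample buffer, estimate the adjustment from the Ponceau lane totals.

If none remains, normalize the existing bands to total protein, but only trust the 8 h value if both signals are clearly above background. Otherwise, mark that lane as underloaded and exclude it from quantification. The 4 h and 12 h lanes still support recovery by four hours, and you can fill the gap in your next replicate. I would only pursue the dip if it persists with equal loading.

Next time, lyse directly in the well if the cells are adherent. For suspension cells, spin with the tube hinge outward so you know where the pellet is, and remove the supernatant with a pipette instead of the aspirator.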